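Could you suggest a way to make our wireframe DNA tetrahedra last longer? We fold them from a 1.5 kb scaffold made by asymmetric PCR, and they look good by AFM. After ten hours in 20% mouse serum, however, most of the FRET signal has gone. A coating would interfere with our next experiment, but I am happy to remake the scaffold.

Remake it with 20% α-thio-dNTPs, using 40 µM modified and 160 µM normal nucleotide for each base. The phosphorothioate linkages should roughly double the fraction intact at ten hours. Resist going higher just because the PCR works. Survival peaks around 15–20%, since folding deteriorates by 35% and is poor at 50%, and extra staples do not visibly repair it. That optimum is approximate and comes from one shape, so compare AFM images and serum survival with your unmodified tetrahedra. Lower the share if you see more unfolded scaffold.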